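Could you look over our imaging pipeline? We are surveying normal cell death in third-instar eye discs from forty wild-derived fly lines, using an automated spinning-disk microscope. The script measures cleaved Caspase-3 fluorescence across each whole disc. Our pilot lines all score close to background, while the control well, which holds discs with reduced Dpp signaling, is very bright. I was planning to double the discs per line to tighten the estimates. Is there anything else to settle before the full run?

Stain your pilot lines for cleaved Dcp-1, a fly effector caspase, before committing to a marker. The Caspase-3 antibody can leave healthy eye discs almost empty even when it detects provoked death easily. Your bright well confirms that the staining worked, but leaves its sensitivity to ordinary developmental death unknown. Doubling the sample would only make any underestimate more precise.

Dcp-1 can pick out a strip of dying progenitors that Caspase-3 misses, immediately ahead of the morphogenetic furrow. That advantage rests on slim evidence, and some labs get nearly empty discs with Dcp-1 too. Nobody knows why, so use the pilot to find out what happens in your hands.

1. Divide sibling discs between two wells, because both primaries are rabbit antibodies. Give one your current stain and the other anti-cleaved Dcp-1 (Cell Signaling, Asp216), initially at 1:200.
2. Add phalloidin to show the furrow. Acquire stacks through the full depth of the tissue, and look just anterior to the furrow yourself before automating anything.
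3. Have the script make maximum projections and mask the eye field anterior to the furrow. Averaging over the entire disc would dilute a narrow strip.
4. Set a threshold that captures labeled cells. Lock it, along with exposure and laser power, for every plate.
5. Score each disc as Dcp-1-positive pixels within the mask divided by total pixels within the mask. This is an area fraction and does not tell you how many cells die per hour.
6. If signal appears, knock down *reaper*, *hid* and *grim* together using *optix*-GAL4. A score that reflects apoptosis should drop close to zero.

For each line, report the antibody, the position of the labeling and the score. Should neither antibody label much, say that little apoptosis was detected with either under your conditions. That outcome would not by itself mean that the stain failed or that no cells die.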